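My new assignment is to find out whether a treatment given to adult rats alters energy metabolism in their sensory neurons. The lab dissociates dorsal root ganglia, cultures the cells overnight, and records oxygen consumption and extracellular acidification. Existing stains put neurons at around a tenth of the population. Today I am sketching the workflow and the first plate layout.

I should start with unpurified cells and include neuron-depleted sister wells. Headcounts exaggerate the glial contribution, even to acidification, probably because neurons are so much bigger. Purifying could cost me the largest ones.

Repeated washes just after plating on plain plastic should remove most neurons while the other cells hold on. I'll assay both sets together after overnight culture, verify retention with NeuN and DAPI, and scale the washed rates to the mixed wells' non-neuronal counts. The evidence is narrow, so I'll check treated animals too. If both scaled rates are too small to explain our effect, the mixture will do.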